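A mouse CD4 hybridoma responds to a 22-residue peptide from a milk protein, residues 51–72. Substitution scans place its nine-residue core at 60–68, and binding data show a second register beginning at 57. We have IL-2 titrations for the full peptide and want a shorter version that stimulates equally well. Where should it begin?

IL-2 output depends on how much peptide is displayed in the recognized register and how well it is recognized. Cutting to 58 (P-2) removes a rival anchor but also two native residues that can contribute severalfold to potency, possibly by stabilizing binding. Glycines replace them only partly. The loss can therefore exceed any gain from reduced competition, which gives the default: start = P1 − 4 = 56, with the flank native despite the overlap. Evidence across epitopes is thin, so cut further only if repeated titrations beside the parent preserve both EC50 and maximum.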